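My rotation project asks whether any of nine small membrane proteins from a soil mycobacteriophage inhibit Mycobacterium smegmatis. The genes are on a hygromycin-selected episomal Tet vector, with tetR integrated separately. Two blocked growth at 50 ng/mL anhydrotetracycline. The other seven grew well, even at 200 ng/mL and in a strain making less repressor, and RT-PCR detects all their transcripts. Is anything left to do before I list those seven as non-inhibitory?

Yes, remove TetR altogether. Repression can persist despite both your adjustments, and a transcript does not show that enough protein accumulated. Introduce equal DNA amounts of all nine constructs and empty vector into repressor-free cells, then count colonies on hygromycin. Failure to transform is your readout: inhibitors typically lose around a thousandfold or more, while harmless constructs can lose tenfold. Draw a working line at a hundredfold and refine it with repeats. If a plasmid repeatedly fails there but transforms uninduced TetR cells normally, call it inhibitory despite its healthy induced growth.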